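Fresh inhibitor every day might seem to guarantee a blocked enzyme. Yet in zebrafish larvae kept in flavopiridol, the enzyme's target regains its normal phosphate marks within days, possibly because the enzyme becomes more abundant.

Similarly, cells mildly but permanently stressed by a missing gene can lack the protein and RNA signals typical of sudden stress, perhaps through adaptation. In each, prolonged treatment looks weaker than acute experience would suggest.

**Exercise**

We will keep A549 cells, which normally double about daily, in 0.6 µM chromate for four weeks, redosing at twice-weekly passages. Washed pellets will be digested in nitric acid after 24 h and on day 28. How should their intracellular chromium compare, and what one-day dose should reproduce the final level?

**Solution**

We are asked to forecast a lasting exposure from its beginning, which overshoots whenever effects weaken with time. Chromate is the persistent challenge here, like the drug or mutation, and stored chromium is the readout. Balancing constant uptake against division predicts twice the first-day level, and would lead us to overdose the acute cells.

The analogies cannot give the size or cause of the shortfall. As a particular, unexplained fact, passaged A549 cells can settle at about a third of their 24 h level, even while growing less. The matching dose should therefore be near 0.2 µM. Measure the chronic plateau first, test 0.05–0.6 µM for one day at the same harvest density, and interpolate.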